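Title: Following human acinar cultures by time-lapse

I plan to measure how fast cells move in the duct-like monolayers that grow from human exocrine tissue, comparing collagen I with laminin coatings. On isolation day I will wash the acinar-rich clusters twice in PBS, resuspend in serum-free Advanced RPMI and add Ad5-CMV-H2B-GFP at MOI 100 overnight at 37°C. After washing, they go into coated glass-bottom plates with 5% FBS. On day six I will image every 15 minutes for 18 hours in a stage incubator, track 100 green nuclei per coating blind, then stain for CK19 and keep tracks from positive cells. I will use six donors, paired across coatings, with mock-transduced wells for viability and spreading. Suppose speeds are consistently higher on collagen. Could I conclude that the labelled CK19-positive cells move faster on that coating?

Acinar clusters release digestive enzymes, so overnight transduction without serum raises the possibility that the vector is damaged before entry. However, the washes remove much of the free enzyme, most newly secreted protease is in precursor form, and adenovirus has a fairly robust, non-enveloped capsid. Labelling may favour cells on cluster surfaces, but it precedes the split between coatings, so both receive the same starting population. Poor transduction would also be obvious as a shortage of green nuclei.

Loss of label by day six is unlikely to matter. The vector does not integrate, but these primary cells divide slowly and H2B-GFP persists in chromatin. Viral toxicity at MOI 100 is plausible, although the mock wells would expose substantial effects on viability or spreading. Imaging involves only 73 time points, a modest light dose. At a rough speed of 10 to 30 micrometres per hour, nuclei would move less than their own diameter between frames, making tracking manageable.

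Cell identity needs more thought. CK19 marks both original duct cells and acinar cells that have become duct-like, and the CMV promoter does not distinguish them. That would undermine a claim about acinar origin, but the proposed conclusion concerns only labelled CK19-positive cells. Staining after imaging suits that claim and excludes fibroblast-like contaminants.

Serum proteins and secreted matrix will modify both surfaces over six days, and the coatings may produce differences in attachment, spreading or local crowding. These could influence speed, but they are consequences of growing on each coating. They would limit a claim about a particular receptor mechanism, which is not being made. Pairing within donors accounts for variation between isolations.

None of these risks is likely to overturn the comparison, so the work can go ahead as planned. If the difference is consistent across the six donors, it is reasonable to conclude, with fairly high confidence, that the labelled CK19-positive cells move faster on the collagen I coating than on laminin under these culture conditions.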